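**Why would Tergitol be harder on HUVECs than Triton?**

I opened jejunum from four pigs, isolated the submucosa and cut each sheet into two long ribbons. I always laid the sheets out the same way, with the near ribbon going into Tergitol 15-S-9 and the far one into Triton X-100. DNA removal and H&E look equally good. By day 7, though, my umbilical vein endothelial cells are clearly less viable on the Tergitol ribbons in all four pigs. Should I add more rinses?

**Accepted answer**

Hold off on rinsing, because these data cannot tell you which detergent is better, even tentatively. Your near and far ribbons may be different materials. A smooth region runs alongside a wrinkled one in jejunal submucosa, and HUVEC viability can end up roughly forty points lower on the wrinkled part despite similar DNA clearance and histology. That can outweigh the detergent effect. Keeping the same orientation could simply have reproduced the bias four times.

See whether your leftovers or photos show which ribbon was which. Then take fresh sheets, strip the serosa, photograph them and separate smooth from wrinkled by eye. Note thickness and native DNA to back up your labels. Assign pieces by lot so that every pig supplies all four combinations of region and detergent.

At day 7 or later, take Tergitol minus Triton for each pig, once for smooth and once for wrinkled. Give each region a mean and confidence interval with n equal to the number of pigs, and combine them only if they agree. Check cell spreading too. The regional effect has had little replication, so also compare smooth with wrinkled under each detergent.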